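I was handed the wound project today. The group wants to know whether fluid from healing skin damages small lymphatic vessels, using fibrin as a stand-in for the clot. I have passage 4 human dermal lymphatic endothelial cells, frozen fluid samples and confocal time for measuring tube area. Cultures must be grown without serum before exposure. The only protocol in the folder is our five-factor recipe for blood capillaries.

Before I can measure damage, I need real tubes. The folder's recipe would give me mostly lymphatic cords that appear to disintegrate unprovoked, and I might blame the fluid. The essential change is to oppose regression from the first feed.

I'll disperse the cells at 2 million/mL in fibrin, with reference gels in 2.5 mg/mL collagen I, polymerized for 30 minutes. Passage 4 is within the usable range of 3–9.

My base will be Medium 199 with Reduced Serum Supplement II for insulin, FGF-2 at 50 ng/mL, and IL-3, SCF and SDF-1α at 40 ng/mL each. Into that go 10 µM forskolin and 100 µM IBMX for cyclic AMP, 10 µM SB239063 against p38, and 10 µM tubacin against HDAC6. I won't need VEGF-C or phorbol ester. I'll feed the moment the gels set, leave some on factors alone, and film from seeding to separate poor assembly from collapse.

At 48 hours I'll renew everything and add wound fluid or vehicle. My positive control gets TNFα and IFNγ, both at 10 ng/mL, with 1 µg/mL thrombin for 24 hours, which should overwhelm the drugs. To protect a parallel set, I'll swap tubacin for 10 µM TCS HDAC6 20b and add 25 µM SB415286.

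At 72 hours I'll fix, stain CD31, confirm that the branches are hollow in confocal sections, and measure area at positions chosen beforehand.

What if the fluid does nothing? The drugs could be hiding its effect, so I also want gels taken off them at 48 hours, with and without fluid.

This all comes from one lab's largely visual evidence. I can't promise longer survival or success with other lymphatic sources, and I won't drop any drug until I've tried omitting each separately.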